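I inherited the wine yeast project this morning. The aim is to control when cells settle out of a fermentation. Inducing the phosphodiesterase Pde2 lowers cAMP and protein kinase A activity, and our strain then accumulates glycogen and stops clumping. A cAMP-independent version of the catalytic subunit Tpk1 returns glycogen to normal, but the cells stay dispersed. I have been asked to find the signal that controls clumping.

Before searching elsewhere, I should count what was put back. Yeast has three catalytic subunits, and low cAMP restrains them all. Tpk2 and Tpk3 are therefore still quiet in the rescued strain. Normal glycogen tells me nothing about jobs that only they perform.

My priority is to deplete each subunit individually, check that the other two persist, and measure glycogen and settling in the same cultures. If clumping tracks Tpk2 or Tpk3, the subunits have divided the work. If nothing changes, I will try pairs.

I also need to lower all PKA activity without Pde2, perhaps by briefly overproducing the inhibitory subunit Bcy1, since losing all three permanently is normally lethal. Conversely, depleting Bcy1 during Pde2 induction should preserve clumping if PKA carries the signal.

Then I will supply the candidate subunit in active form during induction, because depletion alone cannot show that it explains Pde2's effect. I will turn to other pathways if verified PKA inhibition spares clumping or restoring every subunit fails. Today I can report only that Tpk1 was insufficient.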